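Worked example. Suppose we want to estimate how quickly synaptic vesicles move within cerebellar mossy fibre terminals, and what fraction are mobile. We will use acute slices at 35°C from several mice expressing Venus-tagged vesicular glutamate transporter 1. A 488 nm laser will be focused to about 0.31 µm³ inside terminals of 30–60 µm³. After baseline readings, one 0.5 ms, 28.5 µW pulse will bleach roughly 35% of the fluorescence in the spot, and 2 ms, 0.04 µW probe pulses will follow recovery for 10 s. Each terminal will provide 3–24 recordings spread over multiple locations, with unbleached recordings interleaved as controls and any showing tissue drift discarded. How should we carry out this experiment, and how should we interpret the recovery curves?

My first concern is whether the bleach could injure the terminal and change the mobility I want to measure. The focal intensity is high, but 28.5 µW for 0.5 ms delivers only about 14 nJ, heating is negligible, and Venus's barrel partly shields its surroundings from reactive products. Bleaching 35% of 0.31 µm³ removes roughly 0.2–0.4% of the terminal's label, or somewhat more counting out-of-focus light. To distort the answer, these modest doses, spread across locations, would have to crosslink vesicles or disturb the terminal's metabolism. I think that unlikely, and comparing early with late recordings checks for cumulative damage at no extra cost. The same arithmetic tells me that depletion of the fluorescent pool will barely lower each plateau.

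Next I wonder about the probes. Each delivers 0.08 nJ, about 0.6% of the bleach energy, so dozens could cause several percent of fading and mimic a small immobile fraction. The interleaved unbleached recordings measure this, so I can correct for it.

I would therefore go ahead as planned. I'd measure the focal profile, place spots away from terminal edges, and sample densely at first and sparsely later, with identical timing in controls. After subtracting background, normalising to baseline and correcting for probe bleaching, I'd average within terminals and compare across mice. The mobile fraction is (plateau − post-bleach)/(baseline − post-bleach), so recovery from 0.65 to 0.91 would mean about 75% mobile. For speed, I'd fit a three-dimensional diffusion model using the measured spot shape, expecting the coefficient to be of the order of the squared spot radius divided by four times the half-time. I'd read that as effective vesicle diffusion through crowded cytoplasm, and the unrecovered portion as vesicles immobile over 10 s, treating the mobile fraction as a lower bound if the curve is still rising.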